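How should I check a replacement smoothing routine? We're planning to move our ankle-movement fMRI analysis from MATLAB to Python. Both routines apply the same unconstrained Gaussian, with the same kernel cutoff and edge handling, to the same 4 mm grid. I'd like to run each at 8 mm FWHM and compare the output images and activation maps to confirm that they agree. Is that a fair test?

Yes, it is. Equal FWHM misleads when one smoother stops at anatomical boundaries, because it then averages fewer voxels, and you need to match noise reduction before crediting anatomy. Your routines use one unconstrained kernel on one grid, so equal width means equal averaging.

Check the units, since some functions take sigma in voxels. Sigma is FWHM/2.355, which here is about 3.40 mm, or 0.85 voxels. Feed both routines the same images, subtract the outputs, and compare the activation maps. If they differ only by rounding, make the switch.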